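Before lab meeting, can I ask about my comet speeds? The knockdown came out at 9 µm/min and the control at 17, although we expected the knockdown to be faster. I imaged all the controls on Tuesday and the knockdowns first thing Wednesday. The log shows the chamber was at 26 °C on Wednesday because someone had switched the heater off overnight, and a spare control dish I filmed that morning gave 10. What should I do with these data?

Set this comparison aside and repeat it, because the cold chamber very likely explains the slowdown. Microtubule growth is strongly temperature dependent, and your Wednesday control gave 10 µm/min, close to the knockdown's 9. One control dish at 26 °C can't tell you whether the knockdown has an effect at 37 °C, so your prediction is still open.

At lab meeting, show all three numbers labelled by day and temperature, without trying to correct for the difference.

For the repeat, warm the chamber and objective for at least an hour, confirm 37 °C with a probe in a dish of medium, and alternate control and knockdown dishes within each session, over three independent experiments. A note taped to the heater switch wouldn't hurt.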